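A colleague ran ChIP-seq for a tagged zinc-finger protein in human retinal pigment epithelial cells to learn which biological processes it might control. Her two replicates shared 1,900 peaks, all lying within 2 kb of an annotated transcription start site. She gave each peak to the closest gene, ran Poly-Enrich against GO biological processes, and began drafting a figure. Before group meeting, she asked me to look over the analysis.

Distant enhancers often regulate genes beyond their closest neighbor, and catalogs record only some of those relationships. That is why I first check where the peaks lie.

When many sit more than 5 kb from a start site, proximity alone can hide real processes. I would then pool DNase sites and CAGE enhancers across cell types, trim off promoter windows, and leave the elements unextended. I would connect them to targets through ChIA-PET contacts, CAGE correlations and DNase correlations. Above all, I would send every unlinked peak to its nearest gene, since discarding those peaks loses the signal needed to improve on proximity.

Her peaks, however, are all within 2 kb of a start site. Even that fuller procedure gives such peaks to the nearest gene, so it would reproduce her table exactly. Her choice is right, and the review needs only the ordinary steps.

1. Confirm that the peaks and gene annotation use the same genome build, so that the distances mean what they should.
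2. Assign each peak by distance to the nearest transcription start site, keeping all 1,900.
3. Use the matching gene territories in Poly-Enrich. It adjusts for the length of sequence assigned to each gene, which affects how many peaks a gene collects by chance.
4. Test the GO biological process terms and call enrichment at FDR < 0.05.
5. Report the genes behind each significant term, so that readers can see when several terms reflect the same genes.

I told her to finish the figure with the assignments she has. The legend should state the assignment rule and describe the terms as processes enriched among genes with bound promoters, because binding alone does not establish regulation.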